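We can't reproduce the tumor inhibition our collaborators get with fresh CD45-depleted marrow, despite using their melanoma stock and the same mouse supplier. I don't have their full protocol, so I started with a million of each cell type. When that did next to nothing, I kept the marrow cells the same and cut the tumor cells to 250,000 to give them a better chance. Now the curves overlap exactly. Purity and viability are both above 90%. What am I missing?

My best bet is too much stroma. Inhibition by fresh marrow stroma can be clear at about one cell per ten tumor cells, yet weak at equal numbers and gone above that. You went from one marrow cell per tumor cell to four, further from that range. The pattern varies between labs and its cause is unsettled, so check it by testing the low end.

1. Titrate downward first. Go back to a million tumor cells and add 0, 30,000, 100,000 or a million marrow cells from one preparation, with about twelve mice per group and identical volume and matrix. Make 100,000 the main comparison and weigh tumors at about two weeks. Inhibition only at the lower doses, confirmed with a second preparation, would settle it.
2. Check what your purity figure means. CD45-negative marrow is often mostly erythroid, so you could have very little true stroma. Stain for Ter119 (CD235a if human), CD31 and PDGFRα (CD271 if human) before injecting. Simple CD45 depletion can be enough, but if low doses also fail and stroma is scarce, add erythroid depletion, and for mouse marrow include collagenase-digested bone, since flushing leaves much of it behind.
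3. Match the delivery. Matrigel can mask modest inhibition, and long waits after isolation can weaken viable cells, so inject promptly.

Before using more mice, ask your collaborators for both cell numbers per injection, their harvest method and their vehicle. If they simply split each preparation among the mice, ask for their typical yield. Should the titration stay flat, compare their preparation with yours on the same day.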